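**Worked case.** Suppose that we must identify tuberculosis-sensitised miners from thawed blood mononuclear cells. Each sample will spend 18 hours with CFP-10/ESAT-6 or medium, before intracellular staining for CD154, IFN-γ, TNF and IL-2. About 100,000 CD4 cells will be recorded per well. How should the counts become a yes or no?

Begin by asking which markers are already frequent without antigen. The larger a background, the more noise remains once it is subtracted. Here the likely offender is CD154, which alone can label far too many miners as sensitised. Whether noise explains all of this is unknown, and it isn't seen everywhere, so compare readouts in miners with positive and negative interferon-gamma release assays.

Base the decision on cells expressing any of the three cytokines. Apply a one-sided Fisher's exact test to each pair of wells, with Benjamini–Hochberg correction, and demand a false discovery rate of at most 0.01. Also demand at least threefold background. Thus 0.20% rising to 0.28% fails, whereas 0.02% rising to 0.10% qualifies if significant.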